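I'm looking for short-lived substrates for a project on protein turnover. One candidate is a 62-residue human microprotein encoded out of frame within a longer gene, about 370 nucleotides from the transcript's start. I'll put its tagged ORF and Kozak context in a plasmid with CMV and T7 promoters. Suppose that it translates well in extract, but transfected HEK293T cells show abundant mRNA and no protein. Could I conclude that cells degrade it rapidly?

You would be using a shortened template's performance in one setting as proof that it works in another. A start site's dependence on its surroundings can differ between settings, so sequence that is dispensable in the first may be needed in the second.

Your extract would show that the ORF is translatable, and the mRNA that the plasmid is transcribed. Neither would show that ribosomes in cells initiate there without the missing 370 nucleotides. You might build a turnover project around a perfectly stable protein.

So no, that wouldn't be enough. An internal ORF reduced to its Kozak context can give your exact pattern when ribosomes scan past it. Native upstream sequence can restore expression in spite of the AUGs it carries, with a benefit that is marked for plasmids, smaller for transfected mRNA and reversed in extracts. There is only one gene's worth of evidence, and no known mechanism, but you need to exclude it.

Transfect your plasmid alongside two others, one with the full native leader and one with that leader's AUGs mutated, keeping the ORF, tag and 3′ sequence the same. All three encode the same microprotein, so a band from either long version at comparable mRNA levels would point to poor synthesis from the short one. Confirm the band with a start-codon mutant, then measure its half-life directly by a chase.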